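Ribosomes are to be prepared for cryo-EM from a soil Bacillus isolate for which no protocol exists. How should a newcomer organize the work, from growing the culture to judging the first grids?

Start from a published Bacillus subtilis 70S protocol, which should transfer with little change. Allow two weeks, and keep everything after harvest cold and RNase-free.

1. Identify the isolate first, since the B. cereus group needs extra containment.
2. Measure a growth curve in LB at 30 °C, then harvest 2 liters at OD600 0.5 to 0.8, before hibernation increases and sporulation begins.
3. Wash and resuspend in 20 mM HEPES pH 7.5, 100 mM ammonium chloride, 15 mM magnesium acetate and 2 mM DTT. Add protease inhibitors and DNase.
4. Lyse by French press, or bead beating if cells resist, and clear at 30,000 g for 30 minutes.
5. Pellet through 1.1 M sucrose in the same buffer at 100,000 g overnight.
6. Resuspend gently and run a 10 to 40% sucrose gradient. Collect the 70S peak, remove the sucrose and freeze small aliquots.
7. Check rRNA on a gel and particles by negative stain.
8. Freeze grids at about 100 nM on thin carbon, or 300 to 500 nM over open holes. An A260 of 1 is about 24 nM.

Good grids show separate particles about 25 nm across in thin ice, and a few hundred movies should give detailed, varied 2D classes. If free subunits dominate, try 20 mM magnesium. Pairs consistently joined at their small subunits may be true 100S dimers, since Bacillus has a long hibernation promoting factor that may link ribosomes even in a log-phase 70S fraction. Sequence the genome meanwhile, because you'll need it for modeling.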